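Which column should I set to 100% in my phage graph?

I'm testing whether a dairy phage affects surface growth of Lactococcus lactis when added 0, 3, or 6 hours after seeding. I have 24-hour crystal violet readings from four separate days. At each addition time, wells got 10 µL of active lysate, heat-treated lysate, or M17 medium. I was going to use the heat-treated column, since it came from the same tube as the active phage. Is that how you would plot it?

Each reading is the stain held by whatever stayed attached after the cells responded to everything you pipetted in. Heat-treated lysate still delivers damaged particles and host debris, and it can increase biofilm without infecting anything. Nobody knows exactly why, so you can't count on the same increase being present in your active wells.

Set the M17 column to 100%. If the heated column is elevated, scaling to it pushes your active bars down, so stimulation fades or even looks like inhibition, and decreases look bigger than they are.

For each day and addition time, take blank-corrected means and plot 100 × active/M17. Put 100 × heated/M17 beside it as another treatment, showing the four days as individual points.

Experience varies from lab to lab, and Lactococcus may not respond this way. Your heated bars are the check: if they sit close to 100%, either baseline would have served.

If an active bar exceeds 100%, keep it. Early infection can increase attachment while killing suspended cells, so compare it with OD600 if you recorded that.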